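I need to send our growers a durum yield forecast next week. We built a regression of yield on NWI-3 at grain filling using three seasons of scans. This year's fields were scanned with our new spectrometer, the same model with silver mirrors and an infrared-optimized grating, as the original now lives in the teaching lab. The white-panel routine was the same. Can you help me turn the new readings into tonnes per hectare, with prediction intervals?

A forecast made straight from these readings could be too high or too low for every grower, with intervals that hide the error. Your equation learned the original instrument's scale, and different mirrors and gratings can displace NWI-3 despite the panel routine. A 2% discrepancy in R970/R880 would shift predictions by about 0.01 times your regression slope. The evidence is too slight to supply a ready-made adjustment.

Retrieve the original unit this week. Trigger both together over the same durum canopies, spanning your wettest to driest readings, with identical height, field of view, panel and smoothing.

Examine original minus new against the pair averages. Where the gap is steady, add its mean to this year's indices. Where it trends, use a Deming fit of original on new. Make sure the corrected gaps center on zero in additional plots, ideally the next day.

Only then apply your yield equation, widening its intervals to include the conversion's uncertainty. If pairing proves impossible, tell growers that the forecast carries an instrument bias of unknown size.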